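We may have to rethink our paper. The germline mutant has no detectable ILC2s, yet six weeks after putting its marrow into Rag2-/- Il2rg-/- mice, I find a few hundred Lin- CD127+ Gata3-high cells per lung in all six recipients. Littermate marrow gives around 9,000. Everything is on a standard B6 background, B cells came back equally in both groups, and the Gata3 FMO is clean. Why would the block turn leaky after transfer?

I wouldn't rethink the paper yet, because those cells may belong to the hosts. Donors and recipients are both CD45.2, and Rag2-/- Il2rg-/- lungs can contain a few immature cells that fall in this gate but lack ST2 and CD25. Neither B cell recovery nor the FMO tells you their origin.

1. Residual host cells are my best bet. They aren't detectable in every colony, so stain untransplanted recipients alongside your chimeras, ideally including some given the same conditioning, if sublethal. Similar counts would point to background. Then require ST2 and CD25, checking that this gate is essentially empty in untransplanted hosts and well populated in littermate marrow recipients. Cells lacking both could be host cells or arrested mutant cells.

2. They could be other donor cells, particularly Th2 cells with weak CD3 staining. Put CD3, CD5 and both TCRs in a separate channel.

3. A real bypass is least likely, although irradiation and spare IL-7 in an empty host could support cells that never accumulate in the intact mutant. ST2+ CD25+ cells clearly above background, with T cells excluded, would favor this.

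To settle it, repeat with CD45.1 alymphoid recipients, or lethally irradiated CD45.1 B6 mice, gating out their surviving ILC2s. If you have chimeras left, pool lungs, sort the population unfixed using surface markers, and genotype for your mutant allele and Il2rg. Use quantitative PCR, since a few contaminating donor cells will give a band.

If the cells prove to be donor ILC2s that make IL-5 and IL-13, you still have a profound hematopoietic defect, and only the claim of an absolute requirement needs softening.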